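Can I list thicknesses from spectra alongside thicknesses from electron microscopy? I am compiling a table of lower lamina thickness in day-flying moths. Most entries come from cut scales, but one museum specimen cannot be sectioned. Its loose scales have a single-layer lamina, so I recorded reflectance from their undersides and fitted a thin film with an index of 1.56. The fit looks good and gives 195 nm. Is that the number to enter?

**Best answer:** Enter roughly 170–175 nm, marked as provisional. In butterfly laminae, measured peaks and troughs sit about 40–80 nm redder than sections predict, so even a good fit runs 20–25 nm too thick. Neither tilt nor metal coating explains the difference, and ignoring it could make your specimen look falsely distinctive.

Labs disagree about this offset, and moths may differ. Record spectra from your sectionable species across several thicknesses, average fitted minus sectioned thickness, and test that correction on specimens you held back. Then subtract it from 195 nm.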